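A plant biologist would naturally assume that a protein imported into peroxisomes will be found in those organelles. I read that a tagged one can be nearly undetectable there while its RNA cargo piles up. Possibly it gets destroyed or expelled after entering.

My other reading was on autophagy, which destroys the very marker it generates, LC3-II. In highly active cells, further stimulation can deplete that marker. So in both stories, scarcity needn't mean that little was supplied.

Now for my own job.

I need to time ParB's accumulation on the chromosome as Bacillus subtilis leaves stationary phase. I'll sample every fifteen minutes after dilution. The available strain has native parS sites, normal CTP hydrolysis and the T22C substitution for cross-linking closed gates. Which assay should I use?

Cross-linking would sample a passing state, and rapid departures can keep such a state rare throughout. Closed ParB would be my imported protein or LC3-II, with reopening as its disposal. I could mistake a flat trace for a long delay in loading.

In fact, this cellular dimer is barely detectable even with all parS sites, apparently because much localized ParB is open. Hydrolysis is presumably responsible, but blocking it with E78Q gives closure largely without parS. Neither allele would time loading.

I'll keep the normal enzyme and do ChIP-qPCR with anti-ParB serum. At each time I'll calculate recovery against that sample's input at parS, its flanks and a distant locus, with a strain lacking parS setting the baseline.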